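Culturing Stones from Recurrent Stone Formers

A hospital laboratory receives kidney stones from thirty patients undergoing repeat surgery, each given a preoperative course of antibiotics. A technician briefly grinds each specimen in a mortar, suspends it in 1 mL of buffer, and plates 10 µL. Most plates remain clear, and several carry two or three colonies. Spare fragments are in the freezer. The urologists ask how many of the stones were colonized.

Counting every clear plate as an uncolonized stone would probably understate colonization. One colony here represents 100 CFU/mL, so the positives barely register, and cells trapped in grit could leave similar stones undetected. Brief grinding may miss about a quarter of positives, although that estimate is provisional. Reculture the spares after bead beating, which appears to free more organisms than it kills. Use a reinforced tube, metal beads and 1 mL of sterile buffer, and run one 15-second cycle at about 8,000 rpm. Identify even sparse growth, checking it against blanks and urine cultures.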